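When every mismatch is scored as something new, occasional mistakes about familiar objects can outnumber real novelties.

Consider searches for new insertions of Alu, a repeated sequence in human DNA. Ordinary fragments of unusual length can suggest an insertion beside an old copy, and reads from related 7SL genes can be mistaken for Alu. Material that was always present enters the list of arrivals.

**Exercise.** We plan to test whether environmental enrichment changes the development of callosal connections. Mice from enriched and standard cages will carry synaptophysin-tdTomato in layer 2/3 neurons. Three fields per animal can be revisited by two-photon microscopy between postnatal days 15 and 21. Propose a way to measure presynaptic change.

**Solution.** Revisiting a field means deciding which objects were there before, and each recognition failure creates a spurious event. An existing punctum corresponds to the old Alu copy, and its unexpected position to the apparent insertion. Here, though, the displacement is real, and the vacated site adds a false loss. Enrichment could seem to speed replacement merely by increasing movement.

Genome analysts can mask troublesome locations, but mobile puncta have no fixed location to mask. Developing puncta, large ones included, move, split and merge within minutes. Daily matching thus overstates turnover even after size filtering, probably most at the earliest ages.

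Count the same volume daily and report net density change as 100 × (D₂ − D₁)/D₁, where D is count divided by volume. Reserve individual tracking for movies lasting up to 30 minutes, with stacks 30 seconds apart.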